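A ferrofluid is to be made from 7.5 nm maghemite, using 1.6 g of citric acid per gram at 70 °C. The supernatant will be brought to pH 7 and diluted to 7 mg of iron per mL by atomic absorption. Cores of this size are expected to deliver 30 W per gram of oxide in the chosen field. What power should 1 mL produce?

The tempting calculation converts everything detected into one species. Such conversions overshoot when the detector also responds to material accompanying the target. Dye measurements on virus-like particles fail in this way when co-purified vesicles carry most of the label.

Here, 7 mg of iron would imply 10 mg of oxide and hence 0.30 W. But warm citric acid etches the cores, commonly leaving about half the iron as complexes and fragments below 3 nm. Atomic absorption sees these, although their heating is negligible. Expect something nearer 0.15 W, which would misleadingly rate the cores at 15 W/g.

The fraction varies, so determine it for this batch. Record the moment of a frozen aliquot up to 5 T, subtract the diamagnetic background, and extrapolate the linear high-field portion to zero field. Dividing this spontaneous moment by the aliquot volume and about 50 A·m²/kg gives the magnetic oxide concentration, c. Compare 0.70c with total iron as a cross-check, and use c times the heated volume both to predict the power and to normalize it.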